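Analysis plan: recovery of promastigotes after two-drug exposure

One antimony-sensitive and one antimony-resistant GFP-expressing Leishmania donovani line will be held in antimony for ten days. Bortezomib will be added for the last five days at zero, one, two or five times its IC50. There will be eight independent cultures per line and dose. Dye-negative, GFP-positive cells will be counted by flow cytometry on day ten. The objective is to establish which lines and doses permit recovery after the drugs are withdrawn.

The primary outcome will be the fraction of cultures that regrow by day 21 after washout. Viability relative to control is unsuitable for this purpose because it can reverse the order of the lines. Under this regimen, an arrested sensitive line can retain near-control staining while most of its cultures fail to regrow in three weeks. A resistant line can show almost no viable cells at two to five times the IC50 and regrow reliably.

1. On day ten, we will record viable cells per millilitre and the ratio to the same line's antimony-only control. These will serve as descriptions of the cells at washout.
2. Every culture, including any with no detectable viable cells, will be washed at 1800 × g for 10 minutes and resuspended in drug-free growth medium at 26 °C.
3. Cultures will be inspected weekly for motile promastigotes, and the first day on which regrowth is seen will be logged.
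4. For each line and dose, recovery will be the number regrown divided by eight, with an exact binomial confidence interval. It will be shown beside the antimony-only value, and doses will not be pooled.
5. Negative cultures will be kept to day 56, since recovery can take five weeks even without bortezomib. Any still negative will be reported as showing no regrowth by day 56.
6. To distinguish delay from lasting failure, counted samples of treated and control cells will be washed thoroughly, plated in limiting dilution and scored weekly for eight weeks. Regrowth per cell counted as viable will be estimated as −ln(F)/m, where F is the fraction of negative wells and m is the mean number of viable cells plated per well, using dilutions with both positive and negative wells.

Where staining and regrowth disagree, the conclusion will follow regrowth, stated for both day 21 and day 56.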